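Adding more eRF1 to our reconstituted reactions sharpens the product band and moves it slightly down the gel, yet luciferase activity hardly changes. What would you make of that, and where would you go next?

My best bet is that termination was limiting. When eRF1 is scarce, a mismatched tRNA can eventually decode the stop codon, and the ribosome continues to a later stop or the end of the message, giving slightly longer products that can still glow. Extra eRF1 would remove these, improving uniformity without changing activity. Alternatively, the upper material was unreleased peptidyl-tRNA, though that usually gives a distinct band 15 to 20 kDa higher, and release should raise firefly activity.

How readily this readthrough happens varies between systems, so check yours. Run low and high eRF1 samples on a neutral gel, with and without RNase A. If the upper material collapses, it is tRNA-linked. If it survives, see whether the shift fits the next in-frame stop or transcript end, at 0.11 kDa per codon. Tandem UAA stops should sharpen the band if readthrough is responsible, though they too may leak at low eRF1.

Then titrate eRF1 with eRF3, judging by the gel, and keep the lowest level giving a tight band. Intact mass can settle any remaining doubt.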